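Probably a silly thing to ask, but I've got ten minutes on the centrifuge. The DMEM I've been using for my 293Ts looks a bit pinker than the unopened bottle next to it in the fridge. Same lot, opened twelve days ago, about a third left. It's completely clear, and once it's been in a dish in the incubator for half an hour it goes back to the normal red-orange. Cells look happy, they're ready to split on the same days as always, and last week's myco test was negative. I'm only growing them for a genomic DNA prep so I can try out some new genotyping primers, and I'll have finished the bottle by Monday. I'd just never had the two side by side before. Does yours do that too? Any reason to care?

That's normal for an opened bottle of DMEM, and there's no reason to care here. CO2 escapes into the growing headspace and whenever you open the cap, so the pH rises a little and the phenol red turns pinker. The incubator puts the CO2 back, which is why the colour recovers in the dish.

Your cells are happy, and it won't affect the genomic DNA or your primer test. Go ahead and finish the bottle.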